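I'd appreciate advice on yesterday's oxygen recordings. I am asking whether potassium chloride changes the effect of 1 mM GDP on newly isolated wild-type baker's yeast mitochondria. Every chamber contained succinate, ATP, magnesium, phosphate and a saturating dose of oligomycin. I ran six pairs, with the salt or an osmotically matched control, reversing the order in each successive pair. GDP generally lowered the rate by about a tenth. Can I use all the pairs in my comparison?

Yes, use all six. The opening GDP trace needs separate handling when ADP made by nucleoside diphosphate kinase drives phosphorylating respiration, since that stimulation can start large and then drop to a lasting plateau. Your oligomycin blocks ATP synthase, which removes that route, and a decrease of about a tenth fits those conditions.

Subtract each trace's baseline from its rate with GDP, take the salt-minus-control difference within each pair, and report the mean and confidence interval. Your reversed order handles gradual aging. Repeat with independent isolations before generalizing.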